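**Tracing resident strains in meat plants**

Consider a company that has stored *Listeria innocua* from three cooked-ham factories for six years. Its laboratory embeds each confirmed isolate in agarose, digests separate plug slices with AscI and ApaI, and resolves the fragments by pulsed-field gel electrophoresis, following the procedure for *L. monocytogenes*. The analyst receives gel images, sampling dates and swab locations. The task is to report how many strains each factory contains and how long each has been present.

In *L. innocua*, failure to give an ApaI pattern can be a property of a whole clone, even when its AscI pattern is excellent. Accepting only isolates with two profiles therefore removes entire strains. If one is a dominant resident, the factory appears more diverse, and its contamination shorter-lived, than it really is.

Begin by clustering all acceptable AscI patterns (Dice similarity, UPGMA, 1.5% position tolerance) and grouping those that are indistinguishable. Repeat each unsuccessful ApaI digest once from a fresh plug, alongside a strain known to cut. If it fails again while the control works and the same plug digests with AscI, retain the isolate as "ApaI non-typeable". A pulsotype then consists of the AscI pattern plus either the ApaI pattern or this status.

Judge persistence within each factory against a preset threshold, such as six months, noting that reintroduction also causes recurrence. Label single-enzyme calls and sequence representatives, since shared failure does not establish identity. Evidence on how common these clones are comes from few plants, so calculate the proportion in your own collection.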